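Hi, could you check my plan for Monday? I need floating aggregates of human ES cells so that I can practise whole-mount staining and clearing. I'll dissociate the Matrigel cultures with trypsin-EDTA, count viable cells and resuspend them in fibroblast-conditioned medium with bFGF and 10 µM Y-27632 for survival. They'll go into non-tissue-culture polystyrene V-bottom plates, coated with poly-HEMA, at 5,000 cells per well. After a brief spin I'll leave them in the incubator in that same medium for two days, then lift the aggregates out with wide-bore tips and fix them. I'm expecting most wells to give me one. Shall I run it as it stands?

Forced aggregation needs single cells to survive, stay together and find each other more adhesive than the plastic, so I'll take those in turn.

Human ES cells die readily after complete dissociation, but 10 µM Y-27632 is the usual remedy, and you are keeping it present while they form contacts. Trypsin with EDTA also strips E-cadherin, which could delay compaction. However, the medium restores calcium, the cells make fresh cadherin within hours, and the V-bottom holds them together in the meantime. Two days should be enough, assuming your normal trypsin quench and wash.

The conditioned medium deserves a closer look. It contains fibroblast matrix proteins that can adsorb even to untreated polystyrene, and ROCK inhibition encourages attachment and spreading. In bare wells, that combination might give you stuck patches instead of floating balls. Your poly-HEMA coating resists protein adsorption and cell attachment, though, so it largely removes that route to failure.

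Next I wondered about going two days without feeding. Five thousand cells place little demand on an ordinary well volume, and they should form an aggregate a few hundred micrometres across at most, where a substantial dead core is unlikely so soon. Some bFGF activity will fade at 37 °C, while the medium will still tend to restrain differentiation. Neither matters when you only need intact objects for staining and clearing practice. That size also suits antibody penetration and transfer with wide-bore tips.

I see no good reason to change anything, and I think it likely that most wells will give you one main aggregate, perhaps with a fringe of loose dead cells. Yes, run it on Monday as it stands.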